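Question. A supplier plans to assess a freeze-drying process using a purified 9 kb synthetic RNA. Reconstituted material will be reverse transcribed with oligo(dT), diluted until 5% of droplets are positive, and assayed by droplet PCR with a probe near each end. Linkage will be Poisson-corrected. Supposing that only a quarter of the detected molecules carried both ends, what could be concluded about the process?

Model answer. Unrelated fragments sharing droplets are little concern, because occupancy is low and coincidence is corrected for.

The weakness is that the continuity of an original is being inferred from a copy. Whenever copying can stop early, an unfinished copy of a whole molecule resembles a finished copy of a broken one. Here the enzyme must travel almost 9 kb from the tail, and each premature stop leaves a cDNA bearing only the 3′ target. The intact fraction will tend to read low, and a harmless drying process could be rejected.

The result therefore would not establish damage. At this length, oligo(dT)-primed two-step assays can report about 30% or less even when most of the RNA is whole. For two regions on purified synthetic RNA, a better candidate is one-step RT-ddPCR, which encloses the RNA before copying it and, with Poisson correction, can come close to electrophoresis. It too can miss regions, however, and laboratories obtain different results for unknown reasons. The supplier should first run undried RNA whose integrity is known from electrophoresis, confirm that the chosen workflow approximately recovers that value, and only then compare dried with undried material.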